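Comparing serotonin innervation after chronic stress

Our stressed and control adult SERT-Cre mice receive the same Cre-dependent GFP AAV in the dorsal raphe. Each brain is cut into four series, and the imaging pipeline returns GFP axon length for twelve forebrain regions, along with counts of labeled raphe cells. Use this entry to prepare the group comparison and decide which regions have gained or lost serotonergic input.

Establish which axons are serotonergic before comparing groups. The virus can express without Cre, and this leak varies among animals, so raw GFP differences could mimic or hide a stress effect even when most labeled cells are serotonergic.

1. Locate candidate fields in a series stained for GFP with nickel-DAB, which shows faint fibers. Look for tortuous axons with varicosities, since smooth ones are usually passing through.
2. Incubate an adjacent series, covering the raphe and all targets, with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000). Use PBS with 0.2% gelatin and 0.25% Triton for 48 hours at 4°C. These markers identify axons independently of the virus.
3. Add spectrally separate donkey secondaries (1:200) for two hours at room temperature. Titrate until thin serotonin axons are visible, or you will undercount.
4. Image every field as a confocal stack (63×/1.4, one Airy unit). Score a GFP axon as confirmed only when SERT or serotonin stays with it from plane to plane. This is the decisive step, because it identifies the very fibers being compared.
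5. Check GFP-negative serotonin axons at the same depth to exclude staining failure. Tabulate GFP-only length as unconfirmed, since weak labeling does not prove another identity.
6. Compute specificity as confirmed length divided by total GFP length for every region and mouse. Roughly 1–10% of ascending axons may be strays, but evidence for FLEX vectors is thin, so rely on your own values.
7. Inspect matching regions in injected Cre-negative mice to see where leak appears.
8. Define each source from its labeled cell bodies, because differences in viral spread also change projections.
9. Compare confirmed length between groups with comparable injections, using mice as replicates. Show unconfirmed length alongside it, because a change in marker staining could resemble axon loss.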